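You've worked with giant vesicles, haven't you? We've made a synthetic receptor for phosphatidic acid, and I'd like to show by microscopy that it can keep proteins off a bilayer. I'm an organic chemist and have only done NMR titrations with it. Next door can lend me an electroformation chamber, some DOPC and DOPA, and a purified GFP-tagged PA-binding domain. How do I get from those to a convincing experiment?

I haven't worked at a bench, but the experiment I'd recommend is to measure GFP on vesicle rims as you increase the receptor concentration.

1. Spread about 10 µL of 90:10 DOPC:DOPA (1 mg/mL in chloroform) on each electrode and dry under vacuum for an hour. Prepare pure DOPC vesicles too.
2. Electroform in 200 mM sucrose at 10 Hz and roughly 1 to 2 V for two hours at room temperature.
3. Dilute into 10 mM HEPES, pH 7.4, with 50 mM NaCl and glucose to match osmolarity. Let the vesicles settle on casein-blocked glass, using cut pipette tips for transfers.
4. Try 50 to 500 nM protein and choose the lowest concentration giving clear confocal rims. DOPC vesicles should stay dark. If binding is weak, use 20% DOPA.
5. Preincubate with receptor, initially 0.1 to 100 µM, for 15 minutes, then add protein. Keep solvent constant and below 1%, and total PA low so the receptor can cover it.
6. Measure background-corrected rim intensity at fixed settings for 30 vesicles per condition in three preparations.

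The convincing result is dose-dependent loss with your receptor but not a nonbinding analogue, while vesicles still exclude a soluble red dye and solution GFP remains unquenched. If your NMR titrations used organic solvent, check solubility in buffer first and expect weaker binding in water.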